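Fluorescence imaging is used to show when recycling proteins gather on membranes in plant roots. With recycling blocked, they can appear soluble while still attached, possibly because the stalled membranes are too tiny to stand out against the background.

Isotope tracing is used to show that a precursor feeds production of the coenzyme NAD+. In mice lacking the normal route, NAD+ can rise without acquiring label, probably because the marked ring is replaced along the way.

Each method overlooks a real event because it also needs something else, whether clustering or label retention.

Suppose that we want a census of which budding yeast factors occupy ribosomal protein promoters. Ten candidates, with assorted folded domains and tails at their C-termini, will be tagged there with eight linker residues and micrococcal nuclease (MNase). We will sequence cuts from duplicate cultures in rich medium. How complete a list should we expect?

Cleavage is our spot or label, and its additional need is access from the tagged end to DNA. The list may come out too short, omitting bound factors whose ends lie far away. Eight-residue linkers can abolish cutting, probably through that distance, and need not make it sharper or directional.

1. Give the shared cassette about 33 linker residues, with 3×FLAG between factor and MNase.
2. Lengthen any expressed but silent short fusion before recording a negative.
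3. For orientation, tag the terminus nearest DNA.
4. Call sites and orientation about 30 seconds after adding calcium.
5. Check late, poor-motif peaks by an independent method.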